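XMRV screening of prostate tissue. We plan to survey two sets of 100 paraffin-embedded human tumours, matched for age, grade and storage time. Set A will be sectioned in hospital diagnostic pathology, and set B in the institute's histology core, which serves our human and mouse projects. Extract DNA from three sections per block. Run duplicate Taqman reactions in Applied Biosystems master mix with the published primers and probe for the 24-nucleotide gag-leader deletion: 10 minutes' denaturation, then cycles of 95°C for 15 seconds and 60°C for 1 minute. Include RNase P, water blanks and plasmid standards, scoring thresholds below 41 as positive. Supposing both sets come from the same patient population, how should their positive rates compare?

The detail that matters is that set B will be cut in a core that also handles mouse tissue. Microtomes, blades, forceps and water baths can carry fragments from one block to the next, and mouse genomes contain dozens of endogenous proviruses related to XMRV. The 24-nucleotide gag-leader deletion does not protect against this, because some of those proviruses, present in a number of laboratory strains, carry it too.

Very little carryover would be needed. A mouse cell contains roughly 6 pg of DNA, and scoring thresholds up to cycle 41 accepts signals at about the single-copy level. A few cells from a suitable strain could therefore make a human sample positive. This exposure also falls unevenly, since diagnostic pathology should rarely if ever handle mouse tissue, and matching for age, grade and storage time does nothing to balance it.

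The planned controls would miss the problem. RNase P shows that amplifiable human DNA is present, plasmid standards show sensitivity, and water blanks detect contamination of reagents or reaction setup. None passes through the microtome. Duplicate reactions share an extract, so both can be positive from the same contaminant.

Set B is therefore likely to show the higher positive rate, mostly with late thresholds, despite coming from the same population. The size of the excess depends on the strains handled and the core's cleaning practice. Set A should be at or near zero, as XMRV is a laboratory-derived recombinant with no established circulation in people.

Cut both sets in the same mouse-free facility with fresh blades, and carry blank paraffin blocks through sectioning and extraction. Test every extract for mouse DNA with a high-copy marker such as intracisternal A-particle sequences, and recut positive blocks after trimming away the exposed face. Without those steps, an excess in set B cannot be read as infection.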